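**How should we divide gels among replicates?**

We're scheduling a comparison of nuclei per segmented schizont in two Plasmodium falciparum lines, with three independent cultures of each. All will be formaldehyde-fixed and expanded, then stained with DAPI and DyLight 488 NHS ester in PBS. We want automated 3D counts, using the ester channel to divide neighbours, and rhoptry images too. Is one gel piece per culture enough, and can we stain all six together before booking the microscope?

**Best answer**

Your schedule has one broad stain doing two jobs, marking edges and marking compact bodies. A label like that can favour different features in different solutions, and replication can't restore a feature that the recipe leaves indistinct in every sample.

In plain PBS, you'll get protein-dense structures, which suits the rhoptries but does little to divide nuclei. Touching nuclei are liable to merge, so counts would run low. If one line packs its nuclei more tightly, you could get a reproducible difference that you'd mistake for reduced replication.

Budget for two pieces per culture, twelve in all. Keep one in plain PBS for rhoptries. Stain the other with 10 µg/mL dye in 3% BSA/PBS for 2.5 hours, which outlines the red cell membrane, parasite plasma membrane and nuclear envelope. The effect is unexplained, and needs BSA alongside the dye. You still have three biological replicates per line.

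Book a short pilot first, comparing the diluents on one gel. The BSA piece should show nuclear rims. Collect stacks at 0.2–0.3 µm spacing, subtract NHS from DAPI, and check that automatic surfaces neither merge nuclei nor eat into them. Then stain the batch, label every file with its diluent, and take counts only from the BSA pieces.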